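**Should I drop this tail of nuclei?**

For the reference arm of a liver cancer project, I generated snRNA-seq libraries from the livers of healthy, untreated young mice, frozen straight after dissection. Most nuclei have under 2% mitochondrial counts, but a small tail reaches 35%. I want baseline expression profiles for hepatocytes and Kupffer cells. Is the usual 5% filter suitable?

**Top answer**

These livers came from healthy, untreated animals, and that settles it. A generous ceiling near 50% is useful in necrotic tumors, where cells dying in place can give high mitochondrial fractions and strict filtering can erase much of the cancer. Your samples contain no such dying regions to preserve.

Since nuclei lack mitochondria, your tail probably represents attached cytoplasm or ambient RNA. Remove barcodes above 5%, alongside routine ambient correction, doublet removal and minimum counts, and build your baselines. If one library loses unusually many nuclei, review how it was prepared.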